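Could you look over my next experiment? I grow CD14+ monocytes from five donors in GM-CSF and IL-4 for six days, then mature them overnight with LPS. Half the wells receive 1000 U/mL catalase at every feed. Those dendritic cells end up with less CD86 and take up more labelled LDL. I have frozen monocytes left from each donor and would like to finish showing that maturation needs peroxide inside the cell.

Your catalase stays outside the cells for a week, which gives them time to adapt. Medium peroxide can fall by a third while the intracellular oxidant signal rises by half or more, apparently through increased production. Your phenotype could reflect excess oxidant.

1. On days one and seven, measure supernatant H₂O₂ with Amplex UltraRed and peroxidase, and stain the same cultures with CellROX.
2. Subtract each arm's unstained median fluorescence, then divide treated by untreated for each donor.
3. Most importantly, grow cells with and without catalase, each with vehicle, MitoQ or DPI. Titrate around 20 nM MitoQ and 10 µM DPI for lower signal with preserved viability. Reversal of catalase's effect implicates increased intracellular oxidants, whereas mimicry or enhancement supports your idea.
4. Check for feedback by blocking LDL uptake and remeasuring oxidants, titrating blockers in both arms.
5. Include glutathione peroxidase, inactivated catalase and endotoxin testing for specificity.

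Evidence for this response is limited, and these reagents establish neither the oxidant nor its source, so report an "intracellular oxidant signal".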